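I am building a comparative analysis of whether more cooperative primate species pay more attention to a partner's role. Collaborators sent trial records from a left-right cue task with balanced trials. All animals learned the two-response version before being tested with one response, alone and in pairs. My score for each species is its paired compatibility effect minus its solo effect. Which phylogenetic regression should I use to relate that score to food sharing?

Validate the scores before choosing a regression. Animals never taught to wait may answer every solo cue, earning 50% on compatible and incompatible trials. You would then subtract an artificial zero and could count an ordinary spatial effect as social.

Calculate each animal's response rates to assigned and unassigned cues in both conditions. Keep scores where the first clearly exceeds the second. For the rest, request go/no-go training and retesting, which may reveal a solo effect, or mark them uninterpretable. Findings on this are few and conflicting, so check each colony separately.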